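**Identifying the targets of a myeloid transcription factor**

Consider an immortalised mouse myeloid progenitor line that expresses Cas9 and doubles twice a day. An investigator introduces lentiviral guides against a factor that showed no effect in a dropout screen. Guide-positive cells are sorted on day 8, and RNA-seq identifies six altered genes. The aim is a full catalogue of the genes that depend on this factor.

Treat this count as inconclusive and repeat with a day 4 harvest and matched controls. For essential factors, begin at day 2. A large response on days 3–5 can vanish by about day 7, possibly through compensation or overgrowth by cells that retain function. Sorting does not prevent this, and a negative dropout screen does not exclude it. Since the evidence is sparse and differs between laboratories, check your own line on days 2, 3, 4, 5 and 7, and build the catalogue from the earliest reproducible signature.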